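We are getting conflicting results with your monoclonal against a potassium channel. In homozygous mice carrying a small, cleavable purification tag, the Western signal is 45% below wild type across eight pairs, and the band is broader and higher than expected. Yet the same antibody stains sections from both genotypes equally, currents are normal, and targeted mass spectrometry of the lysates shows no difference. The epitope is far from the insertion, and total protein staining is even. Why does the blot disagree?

The blot is probably underreporting the tagged channel, since three other measurements indicate normal abundance. Even a small tag can do this, despite a distant epitope and even loading.

The most direct test is to cleave the tag. Prepare lysates without SDS, heat or inhibitors of your protease, and split both genotypes into protease and mock aliquots. Digest until the tagged band runs near wild type, then denature and run all four together. Wild-type signal should stay unchanged. Judge abundance from the cleaved samples: a ratio near one confirms a tag-dependent blotting artifact.

The mechanism is uncertain, and these checks cannot replace cleavage:

- The tag may promote aggregation or incomplete denaturation. Compare your usual heating with 30 minutes at room temperature in 2% SDS and 50 mM DTT, and check the wells for trapped signal.
- Altered glycosylation may spread the signal outside your quantification box. Integrate the whole region and try PNGase F.
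- The tagged form may transfer poorly. Try overnight wet transfer with 10% methanol and 0.02% SDS, with a second membrane to catch anything passing through.

If the discrepancy persists after complete cleavage, use mass spectrometry for quantification.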